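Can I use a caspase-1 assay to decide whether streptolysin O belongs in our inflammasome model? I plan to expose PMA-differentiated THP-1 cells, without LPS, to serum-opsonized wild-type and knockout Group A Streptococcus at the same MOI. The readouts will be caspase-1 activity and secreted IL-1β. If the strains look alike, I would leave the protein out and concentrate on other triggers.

You could end up removing a real contributor from your model. With at least one streptolysin O knockout, these cells ingest substantially more mutant than wild type, yet release less IL-1β when the bacteria are unopsonized. Opsonization pushes mutant uptake higher and makes release look similar. You are proposing to test only the condition in which the deficit shrinks. Whether caspase-1 activity follows the same pattern is something to measure.

1. Grow each strain to log phase with and without 1:200 pooled human serum. This is the most important change.

2. Infect at MOI 10 for 30 minutes, followed by 1 hour in penicillin at 100 µg/mL and gentamicin at 50 µg/mL. Give one set of wells four washes, lyse with 0.025% Triton, and count colonies.

3. Leave the remaining wells in antibiotics until you read caspase-1 and IL-1β, then plate matching lysates to compare survival. Early killing also affects counts, so two-colour staining before and after permeabilization is a useful confirmation of uptake.

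4. Where loads are unequal, run both strains, coated and uncoated, with cytochalasin D or vehicle. Show by plating or staining that the drug stopped entry. If a readout falls, uptake credibly contributes to it. If it holds steady, do not explain it by uptake. That is a real possibility, since LPS-primed mouse macrophages release just as much IL-1β when ingestion of unopsonized Group A Streptococcus is blocked.

5. You can instead vary the inocula to equalize intracellular counts, accepting that extracellular doses will differ. A deficit resurfacing in the opsonized knockout would support the otherwise speculative idea that extra bacteria conceal weaker induction.

With mismatched loads and neither follow-up, even an unopsonized deficit leaves the protein's role unsettled. Keep streptolysin O in the model as an open question, and run the four conditions before cutting anything.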